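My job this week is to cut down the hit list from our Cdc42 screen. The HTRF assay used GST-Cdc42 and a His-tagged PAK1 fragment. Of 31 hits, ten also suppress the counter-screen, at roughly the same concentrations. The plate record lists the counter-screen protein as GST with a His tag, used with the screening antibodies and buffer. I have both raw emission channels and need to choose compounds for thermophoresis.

My first question is what a compound could act on in those control wells. If the tags had been attached to Cdc42, PAK1 or a close relative, a real ligand might have lowered the signal, and I would have to keep the ten pending a control made from tags alone. But the record says the protein is simply His-GST. Neither partner is there, so binding to them cannot explain the drop. The usual reading holds, and I have no extra control to make.

I will calculate R = 10,000 × emission at 665 nm / emission at 620 nm, then percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). I will also look through the donor readings for quenching or compound fluorescence.

The ten inhibit the control at about their primary potency, so I am removing them as assay interference. The other 21 go to thermophoresis with GST-free Cdc42, provided their donor readings look normal. Passing the counter-screen doesn't tell me which protein they bind, so I will record their binding site as unknown.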